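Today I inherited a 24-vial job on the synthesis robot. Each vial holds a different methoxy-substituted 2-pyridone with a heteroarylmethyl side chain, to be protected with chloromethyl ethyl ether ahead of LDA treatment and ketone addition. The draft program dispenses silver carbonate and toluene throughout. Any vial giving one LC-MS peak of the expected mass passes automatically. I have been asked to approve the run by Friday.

My worry is that this pass criterion rewards the wrong product. With this electrophile, silver can send the group wholly onto nitrogen, giving one beautiful peak with exactly the O-ether's mass. Low solvent polarity pushes the same way. A useful mixture containing around 80% O-ether would be rejected.

I will reprogram the vials for dry DMF at 0.3 M, 2 equivalents of DIPEA and then 3 of chloromethyl ethyl ether, with no silver. The deck needs fume containment for a volatile carcinogen. After 3 hours at ambient temperature, each gets a water/ethyl acetate workup, a crude NMR ratio and purification.

To pass, a product must show its acetal carbon near 91 ppm, which I can read by HSQC. Anything at 71–78 ppm gets flagged as probably N-linked.

I cannot use the robot's camera to validate lithiation either, since an N-linked compound may go purple and deliver no alcohol. These trends rest on few compounds, so I will check both selectivity and actual adduct formation for each ring system.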